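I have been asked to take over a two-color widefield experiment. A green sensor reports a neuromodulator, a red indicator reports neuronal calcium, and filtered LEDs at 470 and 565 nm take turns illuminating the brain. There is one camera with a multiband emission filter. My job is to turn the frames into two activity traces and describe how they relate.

The usual approach is to trust the red frames and subtract a fraction of them from the green, but that assumes the 565-nm LED delivers only its labeled color. Phosphor-converted versions have another peak around 425 nm, and a narrow excitation filter may not block that far away. Violet would excite my green sensor, and the camera would count its emission as red. I could then get weakened calcium responses and correlation that is partly optical.

So my first job is to put a 450-nm longpass in that LED's path. I have no dependable figure for the leak, which means imaging a green-only specimen with the filter in and out. If the 565-nm frames lose more than ordinary transmission explains, the affected sessions need repeating.

Only then can I deal with blue light exciting the red indicator. I will image purified red protein at our illumination ratio and take C as the slope of blank-subtracted F470 against F565. If the contribution matters, I will compute F470 − C × F565 before ΔF/F. I will not adjust C to erase the correlation, since some of it should be biological.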